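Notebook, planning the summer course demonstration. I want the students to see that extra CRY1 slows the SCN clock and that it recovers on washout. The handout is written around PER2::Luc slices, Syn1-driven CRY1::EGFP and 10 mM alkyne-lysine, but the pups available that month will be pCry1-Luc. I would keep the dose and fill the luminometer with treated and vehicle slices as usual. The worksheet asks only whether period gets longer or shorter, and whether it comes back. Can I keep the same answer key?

The worksheet asks for direction and reversibility, with no number anywhere in the answers. That settles it, because added CRY1 lengthens period reversibly in both lines.

I would have more work to do if I were promising a particular number of hours or looking for the weakest dose that works. Those do not transfer well: pCry1-Luc lengthens by up to about an hour more than PER2::Luc, and it responds at 1 mM, where PER2::Luc looks like vehicle. For that kind of job I would want the two lines running together on one virus batch, with expression measured. Here, whatever lies behind the difference, the students will still see a longer period at 10 mM followed by recovery. A calibration could not change either answer.

Some pCry1-Luc slices may damp too much at this dose to give a period, but a full luminometer gives me spares. I will record baseline, treatment and washout in the normal way, change the name of the line on the handout, and keep the answer key as it is.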